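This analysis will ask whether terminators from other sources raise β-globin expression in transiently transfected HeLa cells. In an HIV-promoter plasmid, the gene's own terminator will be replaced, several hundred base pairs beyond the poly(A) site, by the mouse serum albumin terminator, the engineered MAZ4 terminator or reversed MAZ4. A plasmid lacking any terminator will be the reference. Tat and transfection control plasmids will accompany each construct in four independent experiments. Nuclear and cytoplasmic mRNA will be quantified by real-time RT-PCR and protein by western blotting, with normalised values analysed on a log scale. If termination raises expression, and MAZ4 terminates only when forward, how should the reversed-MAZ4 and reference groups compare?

I start with what the polymerase encounters. Both the reversed-MAZ4 and reference plasmids have the same promoter, introns and poly(A) site, and on the stated assumption neither has a working terminator. Polymerase should read through both, so whatever expression penalty follows from failed termination should apply to both.

I do wonder whether the inserted DNA could change expression by itself. MAZ4 is a short element, adding perhaps a few percent at most to a plasmid of several kilobases. That is far too little to produce a severalfold change in delivery or template number, and the transfection control handles general differences between dishes. It also sits several hundred bases beyond the poly(A) site, well clear of the nearby sequences that direct cleavage. It will be absent from the mature mRNA, so it has no direct way to alter that message's stability or translation.

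Could its sequence matter even when reversed? The MAZ sites can still bind protein, and reversal swaps a G-rich nascent RNA for a C-rich one. To upset the comparison, though, this would have to act as a substantial enhancer or processing signal. With the HIV promoter already strongly driven by Tat, and the insert so far from the cleavage site, I expect any such effect to be small. Reversed MAZ4 is in fact the right control for an effect of simply inserting this DNA.

I therefore expect the reversed-MAZ4 and reference groups to be about the same in nuclear mRNA, cytoplasmic mRNA and protein, with a normalised ratio near 1 and a log difference near zero. Forward MAZ4 and the albumin terminator should exceed both. I would show the interval for reversed MAZ4 against the reference, and use forward against reversed MAZ4 as the most closely matched test of termination.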